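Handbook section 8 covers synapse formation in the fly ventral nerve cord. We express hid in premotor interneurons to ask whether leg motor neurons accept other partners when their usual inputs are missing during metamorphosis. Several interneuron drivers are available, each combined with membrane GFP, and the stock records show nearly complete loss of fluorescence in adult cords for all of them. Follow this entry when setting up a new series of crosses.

1. Dissect ablated and control cords as synapse formation begins, midway and as it ends. Removal can take days, and lingering membrane may still provide contact cues.
2. Calculate R = mean GFP / mean neuropil counterstain in matched regions, then loss = 1 − mean R(ablated) / mean R(control). Match stages, because expression changes with age.
3. Select the driver with the greatest loss during that window and intact tissue. Equally empty adult cords can hide large pupal differences.
4. Recheck every new driver. Limited brain data suggest half the signal can outlast two days of expression, but cords may clear faster.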